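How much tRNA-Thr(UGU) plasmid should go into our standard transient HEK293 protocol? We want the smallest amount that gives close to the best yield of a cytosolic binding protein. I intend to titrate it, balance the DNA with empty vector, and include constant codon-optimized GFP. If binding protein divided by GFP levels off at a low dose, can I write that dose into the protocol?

That plateau could lead you to use too little. In transient HEK293 transfections, codon-optimized GFP climbs with the dose of tRNA-Thr(UGU), even though it barely uses the matching ACA codon. Your ratio could flatten while both proteins are still increasing.

At every dose, calculate binding protein per total protein and divide by the same quantity for empty vector alone. Plot GFP separately in the same manner. Average several independent transfections, since this corrects loading but not DNA delivery.

Why would GFP respond at all? Possibly threonine tRNAs limit its translation and the added tRNA reads its ACC codons through a modified uridine. A broader increase in translation is also possible, because bulk polysomes rise too. You do not need to settle that to choose a dose, as the ratio misleads under either explanation.

Put into your protocol the lowest dose that brings binding protein per total protein close to its maximum.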